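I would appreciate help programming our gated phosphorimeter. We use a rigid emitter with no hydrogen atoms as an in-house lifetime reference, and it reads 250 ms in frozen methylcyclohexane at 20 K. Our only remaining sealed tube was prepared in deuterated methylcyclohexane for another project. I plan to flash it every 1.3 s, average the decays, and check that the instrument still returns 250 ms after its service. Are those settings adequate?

That tube could read well above 250 ms on a perfectly good instrument. Phosphorescence follows the triplet population, whose decay includes a contribution from the solvent. With a total of only 4 s⁻¹, removing about 1 s⁻¹ through deuteration would add a third to the lifetime. The emitter needs no hydrogens for this to happen.

Plan around 350 ms, which is 1.4 times your reference value, though the size of the change is uncertain for your compound. For 1% carryover, f ≤ 1/[τ ln(100)] allows about 0.6 Hz. Start more cautiously, with a flash every 3 s and a 2.5 s recording, so that the tail is not mistaken for background. Fit the slow decay, reset the rate from the result, and confirm that flashing half as often preserves both lifetime and intensity per flash.

Record that lifetime as belonging to the deuterated glass. For the service check itself, prepare a fresh tube in ordinary methylcyclohexane, with the original degassing and cooling procedure, and compare that with 250 ms.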